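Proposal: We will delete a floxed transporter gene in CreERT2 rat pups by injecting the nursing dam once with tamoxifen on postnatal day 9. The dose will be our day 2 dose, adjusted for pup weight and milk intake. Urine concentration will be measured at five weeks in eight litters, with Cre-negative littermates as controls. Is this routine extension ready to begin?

Review: Most readers will ask whether tamoxifen itself affects the kidney, but the controls drink the same milk, which covers that. I am more concerned that a calibration is being carried to a new stage of life by arithmetic. Such a correction accounts for size and supply, while assuming that everything between swallowing a drug and altering a gene stays constant in a maturing body.

That assumption is unsafe in mice. After one maternal injection, measured deletion of Pkd1 in kidney is about 30% for day 2 but only 1-2% for days 8 to 10, a far greater loss than growth predicts. The reason is unknown, and Rosa26 reporters do not seem to share the decline, so for a different gene in rats this is only a suspicion. If it applies, however, your animals would concentrate urine normally because they retain the transporter, and you would wrongly call it dispensable.

I would hold the main experiment for a pilot. Induce several litters on each of days 2 and 9, keep some uninduced, and measure deletion of the transporter gene itself. Do not rely solely on the ratio of copies inside and outside the floxed segment, because excised circles can remain and be scored as undeleted. Run a calibrated droplet assay for the recombined junction at both ages, with enough DNA to yield 100 positives at 1% deletion. If day 9 gives too little to test the transporter's function, move induction to day 2 and adjust the dose there.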